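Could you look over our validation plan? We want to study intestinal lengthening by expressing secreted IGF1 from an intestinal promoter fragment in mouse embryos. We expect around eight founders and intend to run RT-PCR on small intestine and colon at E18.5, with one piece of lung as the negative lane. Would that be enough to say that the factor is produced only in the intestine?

I would make lung a test tissue. The 4.5 kb Pdx1 promoter, supposedly restricted to pancreas and gut, is active in embryonic mouse lung when it drives FGF10. About half of those founders have malformed lungs, sometimes in just one lobe. Your construct may behave differently, but your claim needs other organs to be negative, and one piece cannot establish that.

Start by listing the intestine's developmental relatives that respond to IGF1, including lung, stomach, pancreas and liver. It is worth trying a stain of their buds for your promoter's endogenous protein, at about E12.5 for lung. Retain unstained responsive organs, since a leaky fragment would escape this screen.

Collect several founders early and several at E18.5. Test every lobe or region separately with primers specific to the transgene, using nontransgenic littermates and no-RT reactions as negatives. Regard a positive organ as exposed, and find the producing cells by in situ hybridization.

For organs that are blank at both ages, report "no detectable local production," and make no claim that they escaped the secreted IGF1.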